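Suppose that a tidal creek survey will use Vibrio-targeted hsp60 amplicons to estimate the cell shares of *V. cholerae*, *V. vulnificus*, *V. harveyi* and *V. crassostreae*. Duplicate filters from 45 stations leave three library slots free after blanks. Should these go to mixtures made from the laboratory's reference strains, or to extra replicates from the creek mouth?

Each share will be one signal divided by the sum of several, all recovered from different sequences. Any member that responds weakly then enlarges the rest. Malaria probes in tissue behave this way: when one misses parasites, possibly because their RNA is folded, the other species seems to predominate.

In the creek, the likely beneficiaries are *V. cholerae* and *V. vulnificus*, and replicates would repeat the exaggeration. With this marker, a read share near a quarter can mean only a tenth of cells. Their second hsp60 copy, on the other chromosome, may contribute along with primer affinity.

Choose the mixtures, making one even and two uneven from counted cells before extraction. Take efficiencies from the even one as read share over cell share. Divide by these, renormalise, and confirm that the uneven ones come out right.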